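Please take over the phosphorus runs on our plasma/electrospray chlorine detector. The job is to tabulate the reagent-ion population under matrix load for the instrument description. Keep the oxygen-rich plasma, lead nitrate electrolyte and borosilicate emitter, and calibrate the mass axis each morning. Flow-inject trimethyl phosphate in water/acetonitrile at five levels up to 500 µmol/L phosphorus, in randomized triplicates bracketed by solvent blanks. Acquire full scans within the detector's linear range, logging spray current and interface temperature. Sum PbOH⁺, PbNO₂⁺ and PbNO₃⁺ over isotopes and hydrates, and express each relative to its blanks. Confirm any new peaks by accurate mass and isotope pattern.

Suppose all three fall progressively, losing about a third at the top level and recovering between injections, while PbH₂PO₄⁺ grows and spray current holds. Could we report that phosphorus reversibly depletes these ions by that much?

Trimethyl phosphate should be broken down in the oxygen-rich plasma and reach the ionization region largely as phosphoric acid or related species. Phosphoric acid can react with PbOH⁺, PbNO₂⁺ and PbNO₃⁺, releasing water, nitrous acid or nitric acid and forming PbH₂PO₄⁺. The pattern you describe therefore has a straightforward chemical explanation, and accurate mass and isotope pattern would support the product assignment.

I considered whether the ions might merely be moving between forms. A shift in hydration could lower the bare ion signals without consuming anything, but you sum the hydrates. Exchange among the three reagents cannot explain all three falling. Some lead may end up in larger clusters, neutrals or deposits, and transmission varies with mass, so the phosphate gain need not equal the reagent loss. Your claim does not require that balance. The PbNO₃⁺ dihydrate envelope overlaps PbH₂PO₄⁺ at nominal mass, but the peaks differ by roughly 0.04 mass units, and any unresolved contribution would tend to understate the loss.

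A failing spray could also lower everything together. Steady current alone does not prove steady ion delivery, but progressive fouling of the emitter or inlet fits poorly with recovery between injections and a graded response in randomized order. Bracketing blanks account for drift, the temperature log would expose thermal changes, and working in the linear range excludes detector saturation. The carbon added by the ester, at most 1.5 mmol/L, is negligible beside that from acetonitrile, so altered organic loading is an unlikely cause. Phosphate lingering on the walls would show up as incomplete recovery in the blanks.

Yes, with those results I would report that phosphorus, introduced as trimethyl phosphate, reversibly lowers the measured population of these ions by about a third at 500 µmol/L under your conditions. Reversibility here means recovery after washout as the spray supplies fresh ions. I am fairly confident that the risk of misattribution is small, and would run it as planned.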